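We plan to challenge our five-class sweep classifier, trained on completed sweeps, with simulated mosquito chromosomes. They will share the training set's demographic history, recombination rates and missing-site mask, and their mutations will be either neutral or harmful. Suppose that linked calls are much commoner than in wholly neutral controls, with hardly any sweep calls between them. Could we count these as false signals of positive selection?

Demographic mismatch is the obvious suspect, but your histories are identical.

Linked calls without a centre also suggest a detector giving the wrong name to an unfamiliar form of its target. Training only on completed sweeps can send most partial hard sweeps into linked classes, and few into soft, probably because they resemble sweep flanks. Adding partial classes and their linked partners can win most back cheaply. That isn't seen consistently across labs, so check it when you work with populations that are adapting.

For it to happen, though, a favoured allele must be rising, and your chromosomes have no beneficial mutations. There are no partial sweeps to hide. Keep your classifier, and report the excess as false sweep-linked calls caused by selection against harmful mutations.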